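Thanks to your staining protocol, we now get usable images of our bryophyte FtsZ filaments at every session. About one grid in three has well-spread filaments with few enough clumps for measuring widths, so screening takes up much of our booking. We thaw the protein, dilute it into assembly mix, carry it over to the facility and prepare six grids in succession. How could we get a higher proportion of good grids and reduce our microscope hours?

My best bet is to start assembly at the facility and make every grid at the same reaction age. At present, the filaments have the whole journey and six staining rounds in which to bundle and use up GTP. Carry the protein on ice without GTP, warm a small portion for each grid, then add GTP to 1 to 2 mM and apply it after a fixed interval. Compare 1, 3 and 10 minutes once to choose that interval, keeping the staining as it is.

The next likeliest cause is aggregate from thawing. Spin the stock cold before adding GTP, ideally at 100,000 g for 15 minutes, or otherwise at top speed in a microfuge, and use single-use aliquots. After that, consider the grid surface, since glow discharge wears off. Treat grids from one batch and use them within about 20 minutes.

Your existing notes may tell these apart if you recorded the grid order. Consistently better early or late grids implicate timing, amorphous clumps that also appear without GTP indicate aggregation, and patchy stain or beading drops suggest poor wetting. If the clumps are orderly bundles even at early times, halve the protein concentration, provided it still assembles, or lower the magnesium to about 2 mM. Avoid diluting assembled filaments, as they can fall apart within seconds. If amorphous clumps persist and yours is Physcomitrella FtsZ1-2 or FtsZ2-1, which aggregate at neutral pH or high salt, compare your mix with 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM magnesium chloride and 5% glycerol. Don't pool widths from different buffers.

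To save microscope hours, make the grids in your own lab a day or two beforehand if you have access to a glow discharger. Dried, stained grids keep for weeks in a desiccator, and this also eliminates the journey with live sample. Give each grid about three minutes, checking a few widely separated squares, and move on if none is promising. When you find a good one, collect everything you need from it, using automated acquisition if available. Once most grids work, make three per session and spend the time saved on independent assembly reactions, which strengthen your width measurements more than extra grids do.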